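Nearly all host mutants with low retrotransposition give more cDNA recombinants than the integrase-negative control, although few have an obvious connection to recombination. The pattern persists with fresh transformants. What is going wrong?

Most likely the integrase-negative control is simply a lower bar than you intended. If it is a frameshift or deletion, it lacks integrase protein, while your mutants still make it. In Tf1, that protein raises cDNA recombination even when it cannot catalyse integration, so a frameshift sits roughly a third below a pure integration block. A mutant can therefore beat the control without any increase in recombination, even with less cDNA than normal. Fresh transformants would reproduce that faithfully. Other elements need their own validated controls, since Ty1 and Ty3, for example, require integrase to make cDNA.

First compare your existing scores with the intact element in the wild-type host. Then make two or three integrase active-site mutants, confirm that they abolish integration but retain normal protein levels, and set your cutoff slightly below their mean recombination in the parent. Alongside them, put both the intact and integrase-negative reporters into the parent and a handful of mutants. Use three or four transformants each, include a reverse transcriptase mutant for background, and count resistant colonies per viable cell from dilutions, since patches saturate.

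- If the excess disappears when both hosts carry the integrase-negative reporter, it depended on integrase. Rescore the whole collection against the active-site baseline. Below the cutoff, suspect impaired expression, reverse transcription, nuclear import or recombination itself.
- If the excess disappears just by correcting for viable, plasmid-bearing cells, it came from growth or plasmid retention. Match the inocula and induction times, and keep plasmid selection on during induction.
- If a mutant remains high in the matched comparison, it may really accumulate more cDNA or divert more into recombination. Measure its cDNA, and check that the colonies require reverse transcriptase in that host. I would expect this for a few mutants at most.

Don't classify mutants as integration defective because they match or exceed a control lacking the protein. Even a candidate needs normal element proteins, normal cDNA and evidence of nuclear entry despite low transposition. For those passing the new cutoff, use Gag and integrase immunoblots and a cDNA Southern blot, choosing a digest that separates cDNA from donor plasmid.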